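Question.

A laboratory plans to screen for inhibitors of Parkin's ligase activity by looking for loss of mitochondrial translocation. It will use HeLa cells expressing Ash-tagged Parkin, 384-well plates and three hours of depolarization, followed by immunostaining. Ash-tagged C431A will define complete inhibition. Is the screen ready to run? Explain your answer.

Model answer. The screen infers activity from the behaviour of a fusion. Tags can add or block contacts, breaking the link between a protein's competence and its readout. A directly tagged light-driven pump, for example, can give no current although the untagged pump works.

Here the error is reversed, and a dead enzyme looks active. Translocation normally depends on Parkin depositing ubiquitin that PINK1 converts into docking sites. Ash oligomerizes and bypasses this feedback, probably by tethering many molecules to each phospho-ubiquitin. The C431A control will translocate, and true inhibitors could be missed.

The laboratory should rebuild with HA or monomeric GFP, avoiding even dimeric GST. Before screening, it should confirm that wild type and C431A separate clearly, scoring over 100 cells each in three experiments with vehicle controls.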